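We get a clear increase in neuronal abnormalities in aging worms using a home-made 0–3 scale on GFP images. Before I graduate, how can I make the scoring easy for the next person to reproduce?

Make a one-page scoring guide with example images, then test it on a labmate before you leave.

- Define each grade by countable features, such as beads or breaks, and say what is unscorable.
- Show three examples per grade, plus borderline cases with your reasoning.
- Record the strain, age, mounting, objective, exposure and display settings, and whether you score stacks or projections.
- Have the labmate score about 50 coded images using only the guide. Aim for a weighted kappa of about 0.7 or better, rewriting disputed rules and retesting on fresh images. Merge grades that remain indistinguishable.

Store those raw images and the agreed scores with the guide, so each newcomer can check their scoring before starting on real data.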